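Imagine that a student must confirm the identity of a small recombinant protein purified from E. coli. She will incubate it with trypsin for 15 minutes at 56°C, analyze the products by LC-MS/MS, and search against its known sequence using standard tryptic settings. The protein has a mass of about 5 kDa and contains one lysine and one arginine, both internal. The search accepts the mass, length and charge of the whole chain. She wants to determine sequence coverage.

**1. When does the standard limit of two missed cleavages lose many identifications?**

It does so when formic acid/acetonitrile extracts of Gram-negative bacteria such as E. coli are digested briefly with heat. Many peptides then keep three to five sites, and allowing five typically identifies two to three times as many at a 1% false discovery rate. Because a restricted search cannot display what it leaves out, one starts at five and compares limits on the same run with that rate fixed.

**2. Could any product of this student's protein exceed the standard limit?**

None could, because the entire chain has just two trypsin sites. The possible products are three fully cleaved peptides, two peptides with one missed cleavage, and the intact chain with two. All six are already candidates, however poorly the enzyme performs.

**3. How should she run the search?**

Allowing five would generate exactly the same candidates, so comparing limits would teach her nothing. She should keep the limit at two and report coverage as the number of residues covered by identified peptides divided by the protein's length.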